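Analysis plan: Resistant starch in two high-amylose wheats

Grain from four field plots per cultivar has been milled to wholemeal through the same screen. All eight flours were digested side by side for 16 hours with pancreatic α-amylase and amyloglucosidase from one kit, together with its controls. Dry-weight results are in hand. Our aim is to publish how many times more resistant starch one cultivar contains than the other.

Every result rests on a single α-amylase lot. Another lot can double wholemeal readings while barely affecting controls or purified starch, and unequal shifts between flours can change even a side-by-side ratio.

We will therefore reassay all eight flours with a second recorded lot, keeping other reagents unchanged. For each lot, we will exponentiate the cultivar difference in mean natural-log results and its confidence limits. If the ratios disagree, we will publish both and claim only what both support. How often lots disagree is unknown, and neither will be assumed accurate.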